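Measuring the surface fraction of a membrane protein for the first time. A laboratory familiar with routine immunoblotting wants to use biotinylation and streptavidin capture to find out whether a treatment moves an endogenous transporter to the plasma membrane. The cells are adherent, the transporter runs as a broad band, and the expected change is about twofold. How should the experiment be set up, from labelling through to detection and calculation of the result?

Label cold, intact cells with sulfo-NHS-SS-biotin, then compare captured transporter with total transporter from the same lysate. A twofold change should be measurable in about four independent experiments.

1. Grow one 6 cm dish per condition to 80 to 90% confluence. Include vehicle, treatment and a no-biotin control.

2. After treatment, move to ice to stop trafficking. Wash three times with cold PBS containing 0.1 mM calcium chloride and 1 mM magnesium chloride.

3. Label for 30 minutes on ice with 0.5 mg/ml reagent in the same buffer. Dissolve it immediately before use because it hydrolyses, and avoid Tris.

4. Quench twice for five minutes with cold 100 mM glycine in PBS.

5. Lyse in about 300 µl RIPA with protease inhibitors, clear, equalise protein concentrations and save some input.

6. Rotate 200 µg with 50 µl streptavidin agarose slurry for two hours at 4 °C. Keep the unbound fraction and wash four times. In the pilot, add fresh beads to the unbound fraction, and increase the bead amount if they recover more transporter.

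7. Elute in sample buffer with 50 to 100 mM DTT for 30 minutes at 37 °C, since boiling aggregates many transporters.

8. Run eluates beside 5, 10 and 20 µg of input, and image digitally without saturation. Probe also for GAPDH, which should be nearly absent from eluates, and a surface protein unaffected by your treatment, often Na/K-ATPase. GAPDH in eluates suggests damaged cells or insufficient washing.

Quantify the whole broad band using identical boxes and local background subtraction. The surface fraction is eluate signal divided by input signal, multiplied by the ratio of lysate amounts they represent. For example, an eluate from 200 µg matching a 20 µg input means 10% is at the surface.

Labelling is incomplete, so report treated over control as the main result and test the log ratios across experiments. A higher surface signal with unchanged total supports redistribution.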